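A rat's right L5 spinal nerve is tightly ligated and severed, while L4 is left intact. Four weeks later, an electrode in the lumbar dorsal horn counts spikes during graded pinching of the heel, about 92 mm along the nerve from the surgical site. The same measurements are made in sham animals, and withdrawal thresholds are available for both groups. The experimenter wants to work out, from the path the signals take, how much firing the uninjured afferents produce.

Interrupt L5 again at recording before crediting the spikes to uninjured afferents. The reason follows from how a pinch reaches the cord.

The electrode registers the effect of every connected pathway. Immediately after surgery, only spared axons link heel and cord. However, a ligature does not stop sprouts from emerging proximal to it and rejoining the sciatic nerve. These can conduct by two weeks and reach the paw by three to four.

Growth takes time, so first calculate earliest arrival as distance divided by 4 mm/day. Here, 92/4 gives roughly 23 days. First-week pinches should involve only spared axons, whereas day 28 pinches may involve both populations.

A second route requires a physical bridge. Seek it ventral to the knot with a dissecting microscope, expecting translucent tissue that whitens with age. Its extent may depend on your technique.

Axons that reach skin can transport dye. Put DiI into the paw just after transection and check for L5 ganglion labeling at four weeks.

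A working bridge also carries impulses. Record from centrally cut L5 dorsal root filaments, 30–50 µm thick, sampling most of the root during sciatic stimulation and skin probing. Do this last or in other rats, because it destroys the root. Avoid typing fibers by velocity while their myelination is changing.

Removing the bridge leaves spared input, which makes this the essential step. Count spikes, free the stump, cut it and all regrowth at the original site, and count again. Confirm that sciatic stimulation now fails to activate L5. Simple subtraction does not give the regenerated share, because most spontaneous L5 firing also stops and excitability could change.

Withdrawal thresholds likewise carry no record of their route. Use one site within L4 territory and, given overlapping dermatomes, acknowledge both sources from about three weeks. Reconnection alone does not establish that L5 drives withdrawal.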